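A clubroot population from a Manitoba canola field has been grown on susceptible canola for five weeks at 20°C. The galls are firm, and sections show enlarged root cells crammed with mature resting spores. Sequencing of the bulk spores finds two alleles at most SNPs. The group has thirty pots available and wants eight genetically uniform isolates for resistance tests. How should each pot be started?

The spores are still packaged in host cells. Each cell's thousands of spores probably descend mainly from one genotype, so the gall's diversity should lie mostly between cells. One cell therefore offers near purity with enough spores to infect most pots, whereas lone spores usually fail. Release cells enzymatically, pick intact ones, wash away free spores, and break one cell per pot of seedlings. Because that ancestry is inferred, sequence each resulting isolate to about 40×. Accept it when mixed SNPs divided by all called SNPs is about 1% or less.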